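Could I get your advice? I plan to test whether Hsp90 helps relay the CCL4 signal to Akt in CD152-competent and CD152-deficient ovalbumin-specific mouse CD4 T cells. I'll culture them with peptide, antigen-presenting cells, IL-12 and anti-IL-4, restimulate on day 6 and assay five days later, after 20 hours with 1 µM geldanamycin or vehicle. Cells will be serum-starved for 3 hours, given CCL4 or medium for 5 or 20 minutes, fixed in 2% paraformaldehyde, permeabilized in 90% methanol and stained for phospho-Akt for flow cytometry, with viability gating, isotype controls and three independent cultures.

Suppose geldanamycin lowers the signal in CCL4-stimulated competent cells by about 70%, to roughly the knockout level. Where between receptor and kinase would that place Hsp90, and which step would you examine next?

Geldanamycin blocks the ATP site of Hsp90, and client proteins that depend on the chaperone are then ubiquitinated and degraded over hours. Akt is itself one of those clients, and its activating kinase, PDK1, also depends on Hsp90. Meanwhile, your stain reports the amount of phospho-Akt per cell, which depends on both how much Akt there is and what fraction is phosphorylated.

Could protein loss alone produce a 70% drop? Twenty hours at 1 µM is ample to deplete much of a cell's Akt, so it could. A cell retaining 30% of its Akt and relaying the CCL4 signal normally would give just your result. Viability gating and isotype controls wouldn't reveal that, and the vehicle cells wouldn't share the loss. The match to the knockout doesn't help either, because those cells could reach the same level by another route, such as having less CCR5, the receptor for CCL4.

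So this result wouldn't place Hsp90 at any particular step between receptor and kinase. It may simply be keeping the kinase in existence.

I would examine Akt abundance next. Measure total Akt alongside phospho-Akt in both genotypes, with and without drug, ideally confirming by immunoblot of equal numbers of live cells. Check surface CCR5 in parallel, and compare each CCL4 response with its own medium control. If total and phosphorylated Akt fall together, depletion is enough to explain the effect.

Then repeat with a short pretreatment, roughly 30 to 60 minutes, verifying that Akt, PDK1 and CCR5 are still at normal levels. If CCL4 signalling survives that, the overnight effect probably reflects protein loss. If it fails with those proteins intact, you have grounds to map the relay, and I'd start with PIP3 production, which separates the receptor, G protein and PI3K from the steps that act directly on Akt.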